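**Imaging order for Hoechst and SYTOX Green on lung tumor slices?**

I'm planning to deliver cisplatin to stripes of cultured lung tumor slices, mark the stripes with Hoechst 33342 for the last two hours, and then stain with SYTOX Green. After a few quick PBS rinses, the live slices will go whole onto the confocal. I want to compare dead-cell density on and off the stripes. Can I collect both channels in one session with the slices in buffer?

**Best answer**

Yes, you can. What settles it is that your slices will be alive and intact on the microscope. Brief rinses leave both the delivery stripes and the dead-cell labeling readable in that preparation.

You may have seen advice to image these samples dry. That concerns tumor slices that are labeled alive, then fixed and cryosectioned. Hydrating those sections lets both dyes spread to all the nuclei, so the Hoechst map must be captured beforehand, and SYTOX Green is measured on the slice before fixation. Your measurement involves no cryosections, and drying would only damage living tissue.

Put the labeled surface toward the objective, keep it in buffer, and image soon after rinsing. Use the same laser power, gain and imaging depth throughout. Find the center of each stripe in the Hoechst channel and draw your regions there and between stripes before you look at the green signal. Then count SYTOX-positive nuclei per unit area, using vehicle stripes as your control. Go ahead with the single wet session.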